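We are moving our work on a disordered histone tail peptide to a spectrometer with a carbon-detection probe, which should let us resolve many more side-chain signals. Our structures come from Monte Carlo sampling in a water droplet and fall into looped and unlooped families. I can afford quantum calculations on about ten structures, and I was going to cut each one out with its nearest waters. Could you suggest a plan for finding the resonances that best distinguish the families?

Calculate the shifts in a continuum, with all the waters removed. Monte Carlo structures freeze arbitrary solvent arrangements just as molecular dynamics frames do, whereas your spectrometer sees their average. With five structures per family, the added scatter can wipe out most of the separation, and side chains are especially vulnerable. A continuum gives poorer absolute amide proton shifts, but any error common to both families subtracts away.

Start by taking a representative of each family and its four nearest matches, within about 2 Å RMSD. Relax each with PM7 inside a frozen first water shell so that it holds its shape, and then discard the shell.

Run UCBShift-X, SPARTA+ and PPM before any DFT. They may well separate the families more cleanly, although they will miss some nuclei you want.

Next, compute GIAO shieldings with ωB97X-D3/cc-pVDZ and COSMO at ε = 78.4. Trying many functionals is unlikely to improve separation. If the peptide is too big, treat each residue in a capped fragment containing all residues within 4 Å. Convert with δ = σ(reference) − σ + δ(reference).

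Score each nucleus as S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a family, and keep those above 3.29. Include everything, since neither element nor atom type tells you what will pass. Most will fail, and looking at the numerator and denominator separately will show you why.

Give spectrometer time first to resonances that several methods select. Be careful with amides that switch from water to an internal hydrogen bond, because their errors may not cancel. Your measured shifts average over the whole ensemble, so use them only to spot systematic offsets.

This advice rests on limited evidence, other groups have had mixed outcomes, and cleaner separation does not prove accuracy. Test it on one fragment by comparing S with and without waters across your ten structures.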